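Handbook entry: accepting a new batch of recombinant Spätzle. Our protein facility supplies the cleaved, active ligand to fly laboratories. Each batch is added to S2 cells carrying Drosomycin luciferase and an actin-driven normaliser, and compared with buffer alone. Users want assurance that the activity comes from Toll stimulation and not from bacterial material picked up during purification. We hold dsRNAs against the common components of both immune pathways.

1. Judge specificity with MyD88 and Imd dsRNAs. Toll activity should disappear with the first and survive the second.
2. Never reject a batch on Relish dependence alone. With transfected Spätzle, this promoter needs both Dorsal and Relish in S2 cells, although the upstream Imd components tested are unnecessary. Clean protein could therefore fail a Relish test.
3. Calibrate locally, because laboratories disagree and purified ligand is a different stimulus. Check whether silencing MyD88, Dorsal or Relish removes most induction, and whether silencing Dif, PGRP-LC, Imd, Tab2 or Kenny spares it.
4. Calculate 100 × R(knockdown) / R(induced GFP dsRNA), where R is luciferase divided by normaliser. Include buffer-treated GFP wells, since they define complete loss of induction.
5. Prove that the Imd-side dsRNAs suppress an Attacin A reporter exposed to heat-killed E. coli for four hours. An inactive dsRNA would make any batch look specific.
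6. Hold the batch if validated upstream Imd knockdowns reduce its activity, because that result does warrant a search for unintended Imd stimulation.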